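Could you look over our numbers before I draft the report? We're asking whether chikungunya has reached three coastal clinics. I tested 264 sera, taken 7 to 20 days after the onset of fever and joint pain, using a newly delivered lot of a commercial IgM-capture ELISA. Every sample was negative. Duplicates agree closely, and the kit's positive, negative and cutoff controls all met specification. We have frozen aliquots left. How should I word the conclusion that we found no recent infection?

Please hold that conclusion until you have repeated the samples with a confirmed chikungunya IgM serum reading positive in the same run.

Your patients produce signal only through capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. If the kit's controls are biotinylated IgM, they skip the antigen and detection antibody, and would meet specification with either one ruined. Your duplicates would still agree. I can't say how widespread that design is, so here is how I would proceed.

1. Mark the 264 results as unverified, and calculate no prevalence from them.

2. Ask the manufacturer what is in the control vials. You can also test them with and without antigen and detection antibody. Color that survives the omission reveals the shortcut.

3. Request 8 to 10 characterized sera from a reference laboratory, including negatives and weak and strong positives. Try your lot on these before thawing patient aliquots, ideally next to a lot known to work. Twofold dilution endpoints can expose smaller losses, although a sensitivity estimate would take a larger panel.

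4. If the lot performs, retest your patients with a reliable weak positive and a negative in every run. This is the essential step. A missed positive voids the run, whatever the kit controls show. If the lot fails, switch to another validated assay or refer the samples.

5. Log the weak positive's optical density and cutoff ratio by run and lot, with limits at three standard deviations either side of the mean from repeated good runs.

6. To trace a failure, substitute reagents from a working lot one by one until the known positive recovers. Report no patient results from those mixtures. Tell the manufacturer, and revalidate any replacement components.

Your eventual report should still acknowledge that these checks cannot rule out sampling before IgM appeared or cross-reaction with related alphaviruses.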